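A misshapen yeast mutant can look healthier merely for carrying Lifeact, a glowing label for its actin skeleton. The label probably alters actin's behaviour, and because treated and control cells both carry it, a supplement's benefit may be concealed. Any aid to observation can likewise shift the starting point of an entire experiment.

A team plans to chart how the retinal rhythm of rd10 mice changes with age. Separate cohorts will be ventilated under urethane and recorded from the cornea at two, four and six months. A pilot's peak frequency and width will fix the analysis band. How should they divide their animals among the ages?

Here too, one substance reaches the measured cells in every group, and replication cannot average away its influence. In the related rd1 strain, urethane inexplicably gives a 7-8 Hz peak about 1 Hz wide, whereas ketamine/xylazine gives 10-15 Hz and about 5 Hz. A similar effect in rd10 is only a suspicion, but would leave the band too low and narrow.

Before allocating cohorts, pilot both anaesthetics at one age, giving ketamine/xylazine at 87.5/10 mg/kg. Because rd10 rhythms lie near 5 Hz, keep breathing artefacts clear by paralysing the deeply anaesthetised, ventilated mice and gradually slowing ventilation to 60 breaths per minute on oxygen. Monitor gas exchange and heart rate, and follow a top-up schedule established in unparalysed animals. If urethane slows or sharpens the peak, base the band and cohort sizes on ketamine/xylazine, and use it at every age.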